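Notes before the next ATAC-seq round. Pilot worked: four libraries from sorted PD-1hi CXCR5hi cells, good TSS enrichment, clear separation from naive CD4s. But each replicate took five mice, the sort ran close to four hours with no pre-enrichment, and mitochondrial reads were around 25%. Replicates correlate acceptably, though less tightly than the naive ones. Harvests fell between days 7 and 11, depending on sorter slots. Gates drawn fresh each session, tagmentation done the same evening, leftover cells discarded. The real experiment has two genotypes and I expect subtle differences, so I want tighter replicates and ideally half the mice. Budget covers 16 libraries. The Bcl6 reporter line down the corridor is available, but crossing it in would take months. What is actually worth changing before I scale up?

Fixing the harvest day is the change that matters most. Days 7 to 11 span real maturation of the GC response, which could easily swamp a subtle genotype effect. In influenza-draining nodes, PD-1hi CXCR5hi cells appear before GCs with only intermediate Bcl6, so my pilot may have mixed precursors with GC-Tfh cells. That may not hold in every model, so I'll first check GC B cells and Bcl6 MFI at days 7, 10 and 14. I want a day when GCs are established and Bcl6 in the high gate clearly exceeds that in PD-1+ CXCR5+ intermediate cells, probably around day 14.

I'll then book the sorter and immunize backwards from the slots, always for that day. Both genotypes go into every session, matched for age and sex, ideally littermates, with sort order alternated and session included in the model.

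Next is pre-enrichment. Magnetic CD4 negative selection should bring the sort down to about an hour, with cells kept cold throughout. I'll also save one gating template, keep the same antibody lots and bead-standardized settings, and check placement against naive CD4s in each sample. PD-1 and CXCR5 are continuous, so redrawing gates changes the population. The reporter cross isn't worth months: staining leftover suspension for GC B cells, Bcl6 (as MFI, since percent positive hides stage) and Foxp3 will show whether the genotypes differ in maturity or Tfr content, either of which could masquerade as a chromatin difference.

Harvesting at the GC peak may improve yield, but halving the mice has to come mainly from lower input, since enrichment loses some cells. Omni-ATAC generally works well with 10,000 to 20,000 cells, and its detergent mix and wash should reduce the mitochondrial reads, although 25% mostly just costs sequencing. If the pilot used around 50,000 cells, two or three mice per replicate is realistic. I'll hold cell number and Tn5 amount constant, tagment for 30 minutes at 37°C straight after sorting, then freeze the purified DNA and amplify everything together.

The 16 libraries are best spent on eight independent pools per genotype, over four balanced sessions, at roughly 40 to 50 million read pairs each. More naive libraries would add little. Spare sorted cells can go into RNA lysis buffer at minus 80°C for checking hits later.

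Before committing, I'll do one enrichment and sort from two mice on the chosen day to measure yield. If it falls short, I'll use three per pool and six replicates per genotype rather than accept thin libraries.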